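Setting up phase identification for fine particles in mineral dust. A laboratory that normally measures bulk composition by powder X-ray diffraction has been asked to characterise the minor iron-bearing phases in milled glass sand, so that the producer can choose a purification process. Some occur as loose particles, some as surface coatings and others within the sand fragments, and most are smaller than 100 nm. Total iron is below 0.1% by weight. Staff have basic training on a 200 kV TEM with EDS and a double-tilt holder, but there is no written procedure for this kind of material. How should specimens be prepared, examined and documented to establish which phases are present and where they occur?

Split the sand into loose fines, coatings and inclusions, and locate the iron by SEM before using TEM, because random searching at this concentration will find very little.

Riffle out about 50 g, disperse it in water using plastic tools, and collect the suspended fines. Dry a few microlitres of dilute suspension on lacey carbon grids, alongside a preparation blank. Keep sonication brief, since it detaches coatings. Concentrate another portion with a high-intensity magnetic separator for XRD and TEM. Mount the washed grains in epoxy, polish them, and find iron-rich rims and inclusions by backscattered imaging and EDS. Have FIB sections cut from typical examples, protecting the surfaces first. Crushing grains is cheaper but loses location.

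In the TEM, record an image, diffraction and then EDS for each particle, keeping the dose low because oxyhydroxides transform. Calibrate against gold, use two zone axes where possible, and start with 30 to 50 particles per fraction. Log fraction, size, host, spacings, composition and confidence of identification.

If quartz swamps an inclusion's pattern, finish imaging, then try illuminating the area until the quartz amorphizes, removing its reflections and double diffraction. Greenalite and siderite usually outlast quartz, but other phases may not, so check on an expendable inclusion that its spots stay put and no new ones appear.

TEM counts won't give mass proportions, so measure iron by ICP or XRF before and after washing, magnetic separation and citrate-bicarbonate-dithionite extraction. That balance guides the producer: loose particles favour desliming or magnetic separation, coatings favour attrition scrubbing or leaching, and enclosed nanoparticles largely set the achievable purity.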